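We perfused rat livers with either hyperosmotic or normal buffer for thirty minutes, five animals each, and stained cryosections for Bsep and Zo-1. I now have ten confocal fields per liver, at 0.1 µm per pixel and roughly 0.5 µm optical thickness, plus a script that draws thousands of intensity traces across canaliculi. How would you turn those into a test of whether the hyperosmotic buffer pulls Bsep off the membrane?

Take your membrane reading at the two Zo-1 peaks, and leave the canalicular center out of the calculation. For each trace, compute M/(N + F), pooling both sides. M is summed Bsep within 0.25 µm of either peak, N comes from the following 0.5 µm toward the cell interior, and F comes from a 1 µm stretch farther into the cytoplasm. The value drops as Bsep internalizes.

Although the center is often brightest, center/cytoplasm and inside/total ratios can hide a real shift. The suspected reason is that your optical slice contains microvilli in some places and only fluid in others. Balanced junction peaks mark membrane that lies in the focal plane.

Have the script use perpendicular 8 × 0.3 µm traces on straight segments without branches. Filter blind to Bsep, demanding Zo-1 peaks 0.8–2.5 µm apart, heights within 15%, a trough below 20% of the weaker peak, and flat ends. Only a few percent may pass. Score those equally on symmetry and trough depth, take the top 20–30 per field, and test the buffers using one mean per liver.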